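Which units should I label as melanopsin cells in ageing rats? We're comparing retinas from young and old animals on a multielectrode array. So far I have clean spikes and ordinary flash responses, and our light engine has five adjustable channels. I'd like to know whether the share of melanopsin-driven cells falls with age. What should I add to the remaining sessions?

Add two tests, and keep any unit that passes either. The usual choice, 10 s steps under synaptic blockade, misses around two thirds of putative melanopsin cells in mice and probably selects mainly M1s. You could overlook an age effect in all the others.

Start drug-free, after 90 minutes in darkness. Make two spectra that look identical to both rat cone types but differ for melanopsin, each strong enough to transiently saturate rods. Interleave ten 10 s steps apiece, leaving 80 s of darkness between. Look for higher firing to the melanopsin-rich one in the last 5 s or next 10 s (t-test, p < 0.0025), without a similar rise in the first 0.5 s.

Next, abolish flash responses with 80 µM DNQX plus 130 µM DL-AP4, and compare ten bright 10 s, 460 nm steps with baseline at that threshold. Expect two almost separate lists.

Treat the labels as provisional. Success varies by lab, so check for widespread onset differences and compare with melanopsin immunostaining at both ages.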